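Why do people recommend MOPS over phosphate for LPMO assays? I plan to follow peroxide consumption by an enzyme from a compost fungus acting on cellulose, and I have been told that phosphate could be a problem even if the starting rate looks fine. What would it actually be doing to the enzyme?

The mechanism is unsettled, but the effect is clear in fungal NcAA9C at pH 7.0. Phosphate slows reduction about tenfold, possibly by interacting with Cu(II), and hastens inactivation on xyloglucan, perhaps through poorer radical scavenging or trace-metal chemistry. Initial rates stay normal because each reduction supports several cleavages.

Bacterial SmAA10A is little affected, so don't presume either outcome for yours. Use MOPS, and accept phosphate only after it matches MOPS at the same pH in stopped-flow reduction rate, initial rate and the full progress curve.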